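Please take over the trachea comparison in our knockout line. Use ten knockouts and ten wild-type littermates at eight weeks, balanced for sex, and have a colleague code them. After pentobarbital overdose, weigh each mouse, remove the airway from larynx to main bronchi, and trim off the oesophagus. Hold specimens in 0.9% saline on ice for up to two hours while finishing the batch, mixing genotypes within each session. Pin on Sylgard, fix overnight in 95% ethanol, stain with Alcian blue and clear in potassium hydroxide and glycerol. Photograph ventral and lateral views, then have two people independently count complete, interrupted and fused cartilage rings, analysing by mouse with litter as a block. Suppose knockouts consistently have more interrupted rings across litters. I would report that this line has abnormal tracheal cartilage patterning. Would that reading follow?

The question for us is whether anything between the living mouse and the photograph could create gaps in cartilage, and do so more often in knockouts.

We can take the saline hold first. Two hours on ice might affect the epithelium or fine cellular detail, but we are scoring the gross shape of a dense matrix whose proteoglycans are trapped in collagen. Losing whole stretches of ring in that time is implausible. Mixing genotypes within sessions also keeps waiting time from tracking genotype. Ethanol will shrink the tissue somewhat, but pinning limits curling, and shrinkage should not change ring counts.

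Next, trimming could nick a ring, and potassium hydroxide can macerate tissue if clearing runs too long. However, the oesophagus lies against the dorsal membranous wall, where the rings are normally open, so trimming it is unlikely to produce ventral or lateral breaks. Those are the views we photograph, and they also help us distinguish true interruptions from the normal dorsal opening. Coded specimens should receive comparable handling.

Could we mistake unstained cartilage for missing cartilage? Mineralization can weaken Alcian blue staining, but extensive replacement of rings is unlikely at eight weeks, and Alcian blue suits this tissue well. A general reduction in proteoglycan would tend to give pale rings throughout, rather than discrete gaps beside well-stained segments. Smaller knockouts might have smaller airways, but size alone should not split rings, and we have their weights. Normal mice also have some irregular rings, which the littermate comparison accounts for.

I would go ahead as planned, and I am fairly confident the reading would follow. A consistent excess of interrupted rings across litters supports abnormal tracheal cartilage patterning in this line, with little risk that preparation explains it. That wording describes the anatomy we observe without claiming when the defect arose, which cells caused it, or whether breathing is affected.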